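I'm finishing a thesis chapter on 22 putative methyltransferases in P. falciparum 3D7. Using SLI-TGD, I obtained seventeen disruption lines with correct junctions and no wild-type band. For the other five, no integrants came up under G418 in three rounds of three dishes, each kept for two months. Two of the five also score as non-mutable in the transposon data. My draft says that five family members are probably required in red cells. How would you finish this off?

Change all five to "Undetermined (no integrants recovered)", and keep that wording until independent genetic evidence decides each one. Your nine dishes all depended on the same plasmid working at the same locus. If it integrates badly, or the locus drives too little resistance marker, all nine can stay empty even though the parasite could spare the gene.

Start with the arithmetic. Allow for roughly one dispensable gene in six resisting disruption, even with your persistence. Across 22 targets, that predicts three or four failures with nothing essential, so five is unremarkable. The rate is poorly established, so check it against your lab's attempts on known dispensable genes.

With that rate as f and the essential fraction as p, the chance that a failure is essential is p/[p + (1 − p)f], provided essential genes always fail. It is about 25% at p = 0.05 and 80% at p = 0.4. If your enzymes overlap heavily in function, most of your five may be dispensable.

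Then look for verified knockouts in the literature. Give the transposon scores their own column, as genes predicted essential often turn out to be disruptable. Be careful with knockdown defects too, which excision does not always reproduce.

For whatever remains, make DiCre lines that let you excise the catalytic region. Check excision by PCR and, if you can detect the protein, check that it disappears. Follow induced and mock-treated parasites for about four cycles.

If verified loss halts proliferation, write "Essential", preferably backed by independent clones or by knocksideways for a protein outside the secretory pathway. If parasites keep multiplying, write "Dispensable in vitro", as for your seventeen lines. State which evidence applies and list growth rates separately.

Anything you cannot test before submission stays undetermined and outside the essential count. Say that the labels describe single-gene loss during asexual growth in your conditions.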